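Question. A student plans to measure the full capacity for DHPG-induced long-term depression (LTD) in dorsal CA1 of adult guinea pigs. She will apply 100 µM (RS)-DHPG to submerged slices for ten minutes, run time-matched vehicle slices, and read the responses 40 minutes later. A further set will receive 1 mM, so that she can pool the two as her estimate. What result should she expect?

Model answer. Rundown could imitate depression, but the vehicle slices let her allow for it.

Pooling assumes that the lower dose already produces everything the drug can do. A standard dose may earn that reputation in receptor assays, but saturation belongs to a particular readout, and a lasting physiological change may keep growing at much higher concentrations.

In adult rat CA1 it does, for reasons unknown. There, 100 µM yields roughly half-maximal LTD, with an EC50 near 120 µM dorsally and 70 µM ventrally, and the dorsal maximum requires about 1 mM. Guinea pigs may differ, but she should suspect that 1 mM will give substantially more depression, perhaps double. The pooled mean would then understate capacity and describe neither treatment.

She should keep the groups separate and add 3 mM, since even 1 mM cannot be called maximal without a higher dose for comparison. Further slices at 10, 30 and 300 µM would allow a Hill fit with a free slope. At millimolar doses she should check pH, fibre volley stability and blockade by combined mGlu1 and mGlu5 antagonists. She can report capacity if 1 and 3 mM give similar LTD and the fitted plateau is well constrained.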